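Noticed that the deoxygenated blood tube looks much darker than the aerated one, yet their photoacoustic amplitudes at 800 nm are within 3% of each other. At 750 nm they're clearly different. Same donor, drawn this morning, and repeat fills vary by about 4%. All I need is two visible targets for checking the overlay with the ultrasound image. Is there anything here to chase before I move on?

No, there's nothing to chase. Oxygenated and deoxygenated hemoglobin absorb almost equally near 800 nm, their isosbestic point, so two tubes from the same donor should match there whatever their saturation. Your 3% difference is also within the 4% you see between fills.

The color and the 750 nm result fit too. Your eye is judging red light, which deoxygenated hemoglobin absorbs much more strongly, so that tube looks darker. It also has an absorption peak near 760 nm, so it should be the stronger target at 750 nm.

For the overlay, I'd stay at 800 nm, where both tubes will remain similarly bright even if air gets into the deoxygenated one. Put them several millimeters apart and at different depths, so that you can spot a flipped image or a scaling error as well as a simple offset. If you need to confirm which is which, switch briefly to 750 nm.

Compare the tube centers or the top of each lumen, because the photoacoustic signal comes from the blood while the brightest ultrasound echo usually comes from the tube wall. A gap of about one wall thickness between those is expected. If the blood has been sitting for a while, mix and refill first, as settled cells can make the target look slightly deeper. Then go ahead with the overlay.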